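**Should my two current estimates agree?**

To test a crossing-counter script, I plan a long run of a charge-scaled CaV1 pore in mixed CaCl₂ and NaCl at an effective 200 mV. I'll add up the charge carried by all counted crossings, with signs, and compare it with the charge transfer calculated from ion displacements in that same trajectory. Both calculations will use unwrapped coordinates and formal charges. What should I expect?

**Best answer**

Jumps across the periodic boundary are the usual worry, but unwrapping takes care of those.

You are also driving two competing ions hard, which can change their shares of the traffic. In this pore, a strong calcium preference at 100 mV falls to about parity at 200 mV, probably because the field undermines calcium's block of sodium. That misleads anyone who takes the ratio as physiological.

Your test, however, compares two accounts of one trajectory. Any extra sodium ion that gets through enters both totals, so lost selectivity cannot create a disagreement.

Expect the totals to match, apart from a small remainder due to ions ending at different heights from where they began. Run at 200 mV as planned, and treat a gap that grows steadily with time as a bookkeeping error.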